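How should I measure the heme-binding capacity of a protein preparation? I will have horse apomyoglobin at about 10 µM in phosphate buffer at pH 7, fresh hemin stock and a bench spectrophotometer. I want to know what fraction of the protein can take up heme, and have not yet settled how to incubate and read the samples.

Best answer: You must choose when to stop waiting, and stopping early can make a slow response look absent. Mouse stem-cell models of the blood-brain barrier, for unknown reasons, take about a week to seal, so they seem leaky on the two-day schedule of many human models. Likewise, a TANGO2-family protein can take over four hours to show bound heme unless reductant is supplied.

That error requires a response slower than the wait. Your protein is apomyoglobin, which takes up ferric hemin within seconds to minutes in ordinary buffer.

An ordinary titration will therefore do. Add hemin in 1 µM steps to sample and buffer reference, up to about 20 µM, allowing a few minutes per addition. Plot the absorbance difference near 409 nm against hemin added, and divide the concentration at the breakpoint by your protein concentration.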